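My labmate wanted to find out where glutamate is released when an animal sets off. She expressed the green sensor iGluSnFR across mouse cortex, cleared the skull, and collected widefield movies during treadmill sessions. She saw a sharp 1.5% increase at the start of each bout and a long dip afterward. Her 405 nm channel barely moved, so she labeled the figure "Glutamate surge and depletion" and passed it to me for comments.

That label is premature. Even ordinary GFP can show a sharp increase and long dip under cleared skull when running begins, because blood in the light path changes. A quiet 405 nm channel does not exclude this, as that wavelength samples tissue and blood differently.

She should repeat the sessions in GFP mice with equivalent expression, preparation and speeds, analyze them identically, and attribute to glutamate only what clearly surpasses them. Glass in place of bone should remove most of the spurious surge, but not the dip. The evidence is thin, so her controls must settle it.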